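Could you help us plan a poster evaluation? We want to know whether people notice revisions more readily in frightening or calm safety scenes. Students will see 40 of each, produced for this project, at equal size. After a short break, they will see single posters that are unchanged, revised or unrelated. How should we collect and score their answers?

Prior exposure often troubles poster research, but yours are newly made. Pay more attention to whether the answer you count could be given without the ability you want. When it can, a group may excel through something incidental. In brain research, enlarged fluid cavities may lower spinal fluid protein readings and raise scan readings, imitating a link with tissue damage.

With an old/new question, a viewer could reject a revision simply because the earlier poster never came to mind. If calm posters are less readily recalled, you would wrongly credit them with more noticeable revisions.

Keep that failure apart from noticing by offering three answers: "old" for identical, "similar" for revised and "new" for unrelated. Give everyone the same instructions, and include unrelated posters of both styles. For each style, subtract the rate of "similar" answers to unrelated posters from the rate to revisions. Compare styles on that, since counting "new" could pick the opposite winner.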